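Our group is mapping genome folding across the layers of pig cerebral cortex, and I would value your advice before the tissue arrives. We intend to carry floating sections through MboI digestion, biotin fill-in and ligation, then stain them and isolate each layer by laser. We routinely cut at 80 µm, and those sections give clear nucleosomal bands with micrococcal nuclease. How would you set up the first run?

Aim for 10 µm, roughly one nucleus thick. At 80 µm, expect poor MboI digestion despite those bands, because micrococcal nuclease tolerates much thicker tissue. To make thin sections durable, fix small blocks for 4 h at 17°C in 1% paraformaldehyde. Then permeabilize the sections thoroughly, using 1.2% SDS for an hour at 65°C.

This limit derives from mouse liver, so begin by comparing 10, 20 and 40 µm pig sections using MboI. Accept a thickness only if digestion shortens the DNA on a gel and ligation restores a sharp, large band.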